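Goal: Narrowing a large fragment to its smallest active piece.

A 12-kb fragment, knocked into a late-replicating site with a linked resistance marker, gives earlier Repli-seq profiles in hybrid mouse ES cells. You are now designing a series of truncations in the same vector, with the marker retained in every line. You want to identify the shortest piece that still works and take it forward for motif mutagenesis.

Build the series with a sequence-verified human PGK promoter driving a short marker transcript that ends at a polyA signal. If the existing vector uses mouse PGK, replace it and retest the full fragment. Mouse PGK, like CAG, can bring replication forward unaided, so inactive truncations may score as active and send you mutating irrelevant motifs. Human PGK seldom does this, although it loses that advantage if it transcribes a long gene.

Before ranking the pieces, take these steps.

1. Target an empty, marker-only vector to the same allele, since the promoter recommendation rests on limited evidence and needs local confirmation.
2. Obtain replicate allelic log2(early/late) values in 50-kb windows. Score each line as its targeted-minus-untargeted difference, less the parental difference, by window and over the domain.
3. Require the empty vector to score within replicate noise, and otherwise rebuild or remove the marker. Use multi-fraction Repli-seq for decisive negatives, because two fractions can hide small changes in very late DNA.
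4. Examine allele-resolved nascent RNA for readthrough. Retest any piece that boosts transcription after excising the marker.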